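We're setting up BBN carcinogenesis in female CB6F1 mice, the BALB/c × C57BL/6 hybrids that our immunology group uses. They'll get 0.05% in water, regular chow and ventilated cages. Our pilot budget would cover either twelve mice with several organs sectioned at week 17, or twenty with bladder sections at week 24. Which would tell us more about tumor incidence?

Best answer. You're moving a cancer model into a new genetic background. That can change the location and pace of disease as well as its frequency, and extra animals can't make up for sampling the wrong place.

Your two parent strains disagree on exactly this. C57BL/6 females develop bladder tumors slowly. If the hybrids take after their other parent, the larger pilot could give you unexplained deaths and mostly negative slides, and you might call a susceptible mouse resistant.

On your dose and diet, roughly 85–90% of evaluable BALB/c females have cancer of the renal pelvis or ureter by weeks 17–20, whereas bladder cancer is uncommon. Those upper tract tumors are the most probable reason that they lose weight and often die early. Since the cause is unknown, I can't tell you whether an F1 inherits the tendency.

Take the twelve-mouse option to find out, and make the organs both kidneys, both whole ureters and the bladder. Cut the pelves and ureters even if they look healthy, and don't economize by taking one side, because tumors are often unilateral. Watch weight, posture and urine from the first month, collect the same tissues from anything that dies, and report each site separately.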